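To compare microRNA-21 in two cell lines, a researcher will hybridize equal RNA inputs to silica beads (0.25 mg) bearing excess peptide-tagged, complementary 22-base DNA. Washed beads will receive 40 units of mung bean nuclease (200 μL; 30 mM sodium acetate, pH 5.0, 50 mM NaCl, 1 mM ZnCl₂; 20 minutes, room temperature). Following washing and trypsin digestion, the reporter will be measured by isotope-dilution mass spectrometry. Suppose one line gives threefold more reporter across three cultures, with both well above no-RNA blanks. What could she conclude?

A probe that captures microRNA-21 enters the nuclease step as a 22-base-pair hybrid. At room temperature in roughly 70 mM sodium, it sits well below its melting temperature, and 20 minutes at pH 5 causes negligible chemical damage. Unpaired probes are cut, and their reporters wash away.

The hybrid's ends do fray briefly, and abundant mung bean nuclease can attack duplexes, so some legitimate reporter could be lost. However, the enzyme strongly prefers single strands, and the exposure is short and cool. The same hybrid also meets the same dose in both samples, so losing even half would leave the ratio intact. Creating a threefold difference would require threefold different survival, which is implausible once washing has removed most sample components.

A probe might instead capture precursor or a related sequence. The precursor's hairpin competes with binding and is usually much scarcer than mature microRNA-21, while mismatched hybrids are less stable and more readily cut. Neither is likely to dominate.

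She can conclude that one line contains about threefold more microRNA-21 per unit of input RNA, using blank-subtracted signals, since any shared background compresses the ratio. Absolute amounts would require synthetic microRNA standards carried through the whole procedure.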